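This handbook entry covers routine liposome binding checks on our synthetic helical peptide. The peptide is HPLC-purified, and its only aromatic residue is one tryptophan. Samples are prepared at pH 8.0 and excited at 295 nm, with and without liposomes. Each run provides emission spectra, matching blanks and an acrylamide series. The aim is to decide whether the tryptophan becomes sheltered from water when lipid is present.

Tyrosines that ionize near pH 8 can absorb at 295 nm and imitate partly exposed tryptophan. This peptide has no tyrosine, so the standard analysis applies.

1. Subtract the matching buffer or liposome blank, because both scatter light.
2. Compare emission maxima, because a shift to shorter wavelengths indicates less polar surroundings.
3. Correct for acrylamide absorption and fit F₀/F = 1 + Ksv[Q], where F₀/F is unquenched over quenched intensity and [Q] is acrylamide concentration. A smaller slope with lipid supports sheltering, because the quencher approaches from water.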